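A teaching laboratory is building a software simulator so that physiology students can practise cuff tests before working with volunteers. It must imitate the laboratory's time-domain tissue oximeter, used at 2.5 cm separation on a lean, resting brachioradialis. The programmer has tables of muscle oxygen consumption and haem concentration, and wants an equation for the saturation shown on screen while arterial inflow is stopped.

Displayed saturation is an instrument's estimate over a mixed volume of tissue, so metabolism alone does not set its slope.

With inflow stopped, muscle draws on a fixed oxygen store. Steady consumption gives an initially linear fall at rate m, proportional to consumption divided by oxygen-binding capacity.

Light also crosses skin and fat, which desaturate at a slower rate f. In a simplified picture, muscle receives weight w, and the algorithm scales changes by g:

r = g × [w × m + (1 − w) × f].

The tables estimate only m. Both w and g are unknown and vary between devices, so even deeper sensing cannot guarantee a larger r. The displayed rate must therefore come from measurements with a similar instrument, geometry and muscle:

S(t) = S(0) − r × t.

For this simulator, set S(0) to 70% and r to about 4 points per minute, giving 58% at three minutes. A rate near 11, plausible for a clinical continuous-wave monitor, would teach students to expect 37%.

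This picture does not establish why devices differ, and the defaults are thinly supported. Check them against first-minute slopes from the laboratory's own oximeter.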